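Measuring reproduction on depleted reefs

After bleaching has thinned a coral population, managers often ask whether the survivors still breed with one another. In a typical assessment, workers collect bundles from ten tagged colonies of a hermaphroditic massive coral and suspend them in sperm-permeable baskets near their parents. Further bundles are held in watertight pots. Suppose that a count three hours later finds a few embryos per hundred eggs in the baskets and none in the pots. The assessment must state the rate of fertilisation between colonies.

Embryo counts cannot identify a sperm source. In a coral capable of self-fertilisation, a few percent cleavage may come entirely from sperm packaged with the eggs, even when sealed controls are negative. Subtracting the controls can therefore make reproductively isolated survivors appear to be interbreeding. Offspring genotypes are needed to tell the difference.

Controls may fail because self-compatibility varies among colonies or because the barrier to selfing weakens over several hours. Support for these explanations is limited, and selfing should not be assumed to dominate everywhere. It matters less in strongly self-incompatible species and in dense, synchronous spawnings with high fertilisation. The following procedure tests the case at hand.

First, maintain each colony's eggs separately, sample tissue from donors and gravid neighbours, and record spawning dates and times to establish possible mates.

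Second, prepare a sealed control for every donor, together with washed, sperm-free eggs as a test of parthenogenesis.

Third, score cleavage stages in all vessels at about three and six hours. Subtract the time to first cleavage, one to two hours in Platygyra, to date the fertilisation of two-cell embryos. Fertilisation after outside sperm were excluded suggests selfing.

Fourth, isolate embryos no later than the four-cell stage, as older ones fragment readily. After about 36 hours of rearing, genotype larvae and adults at several hundred filtered SNPs.

Fifth, assign fathers in two programs, such as CERVUS and COLONY, validated on known crosses. The settings must admit selfing, the mother as sire, genotyping error and unsampled fathers.

Sixth, verify the assignments. Non-maternal alleles mark outcrossing. Larvae lacking them retain about half the maternal heterozygous loci if selfed and almost all if clonal. Sperm-triggered meiotic parthenogenesis can resemble selfing.

Finally, calculate outcrossed fertilisation as total fertilisation times the outcrossed fraction. With no outcrossed larvae among n, the fraction's 95% upper limit is approximately 3/n, though few mothers make this optimistic. Ungenotyped totals are upper bounds that could consist wholly of selfing.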